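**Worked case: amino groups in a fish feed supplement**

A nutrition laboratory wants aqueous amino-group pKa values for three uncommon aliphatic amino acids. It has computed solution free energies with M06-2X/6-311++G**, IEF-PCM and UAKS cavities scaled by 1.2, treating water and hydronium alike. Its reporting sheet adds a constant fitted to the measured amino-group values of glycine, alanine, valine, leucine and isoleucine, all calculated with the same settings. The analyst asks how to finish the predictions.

A hasty reviewer might reject these energies and order a needless rerun. The concern would be valid for unfitted predictions, where IEF-PCM with UAKS cavities can come out about two units high. In that setting, D-PCM with escaped-charge compensation (`ICOMP=4` with `G03Defaults`) and a moderate basis is preferable, apparently because it removes upward bias.

This laboratory, however, fits a constant to close analogues. The constant already absorbs the shared bias, and IEF-PCM can then perform as well as D-PCM or better. The analyst should keep the existing calculations.

For each compound, obtain ΔG for HA + H2O → A⁻ + H3O⁺ in kcal/mol, at 298 K and with 1 M standard states. The raw pKa is ΔG/1.364 − 1.74. Average the measured minus calculated values over the reference compounds, and add that average to each unknown's raw value.

An offset cannot remove scatter, and this reference set is small. Leave out each reference in turn, predict it from the others, and quote those errors as a rough uncertainty. Apply the constant only to comparable amino groups.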